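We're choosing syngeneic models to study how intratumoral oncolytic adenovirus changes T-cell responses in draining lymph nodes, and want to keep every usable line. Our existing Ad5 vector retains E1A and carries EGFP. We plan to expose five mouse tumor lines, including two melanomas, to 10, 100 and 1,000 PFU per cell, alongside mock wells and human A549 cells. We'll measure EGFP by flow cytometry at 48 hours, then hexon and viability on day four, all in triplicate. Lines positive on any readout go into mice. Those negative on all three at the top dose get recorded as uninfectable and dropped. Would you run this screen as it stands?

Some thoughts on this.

Could a line score positive without being infected? At 1,000 PFU per cell, particle toxicity could lower viability, and incoming capsids could contribute some hexon signal. That would only send an extra line into mice, and the dose series helps you recognize it. Since you want every usable line, I worry more about wrongful exclusion.

Would a bad stock or failed stain cause that? A549 should reveal either. Would scarce receptor? The top dose partly compensates, and a line that admits no virus is a fair one to drop.

Could virus enter and still leave all three readouts negative? Human Ad5 often stalls in mouse cells after early gene expression, to a degree that varies by line. Hexon is a late product, so it can be absent. Without a completed cycle, the cells may remain viable on day four. Everything then rests on EGFP, and you haven't said what drives it. If it depends on late transcription, it can fail along with hexon. An independent promoter is more reassuring, but its output can also be weak in particular mouse lines. Your three negatives could thus reflect one block after entry. Fully permissive A549 cells would not reveal that.

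Would such a line still be useful? I think it could be. Cells making E1A and other early proteins can supply viral antigen, and incoming viral DNA can trigger innate sensing. Both could change T-cell responses in draining nodes without any lysis.

I can't predict which of your lines behave this way, but I am confident that these negatives alone would not establish that a line is uninfectable. I would run the screen with one addition. Measure spliced E1A transcripts by RT-qPCR at about 24 hours, against mock and A549. Keep lines with clear, dose-dependent E1A expression, and drop only those negative for that too.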